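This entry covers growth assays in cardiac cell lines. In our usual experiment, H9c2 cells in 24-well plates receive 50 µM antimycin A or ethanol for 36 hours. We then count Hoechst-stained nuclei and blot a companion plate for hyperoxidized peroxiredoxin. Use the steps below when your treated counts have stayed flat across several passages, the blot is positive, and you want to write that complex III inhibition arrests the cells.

1. Gather about three antimycin lots from two or more suppliers. Arrest can belong to one lot even at saturating doses, and fresh passages only repeat it.
2. Run them together with vehicle in every experiment, comparing log2(final/initial count) by lot. Hyperoxidation cannot substitute, since lots that permit growth raise it too.
3. Confirm that oxygen consumption stays blocked, because continued division then shows that inhibition alone is insufficient.
4. Make the claim only if the inhibiting lots agree. Report exceptions individually, as their frequency and cause remain unknown.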